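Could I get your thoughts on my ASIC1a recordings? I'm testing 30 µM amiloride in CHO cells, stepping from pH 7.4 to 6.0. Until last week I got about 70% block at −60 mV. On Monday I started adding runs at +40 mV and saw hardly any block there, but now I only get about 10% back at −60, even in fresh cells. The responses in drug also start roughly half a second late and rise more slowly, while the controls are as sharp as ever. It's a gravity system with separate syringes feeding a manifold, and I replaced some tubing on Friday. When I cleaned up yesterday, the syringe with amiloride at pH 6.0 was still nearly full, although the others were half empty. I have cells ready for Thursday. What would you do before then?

I'd fix the line carrying amiloride at pH 6.0. The nearly full syringe and late, slow responses point to poor flow, probably from an air lock, kink or pinched connection after Friday's tubing change. A trickle mixing with residual control acid in the manifold could activate the channels while delivering little drug.

Fill the syringes equally, set them at the same height and collect from each for a minute. Flush the slow line, check that its valve opens, and compare the new tubing's bore and length with the others. Replace it if flows still differ by more than about 10%. If that fails, swap ports to find a blocked valve or manifold inlet. Then use dye to check arrival times, and rinse thoroughly.

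On Thursday, make fresh amiloride solutions and start at −60 mV with control, drug and washout, allowing 30 to 60 seconds at pH 7.4 between steps. Running drug-free pH 6.0 through the repaired line first should give a response matching the control. If timing is restored but block stays weak, check the drug solution's pH and remake the stock.

Repeat the +40 mV runs once you have about 70% block again. Amiloride block weakens with depolarization, so that observation may be partly real, but I'd exclude the drug runs collected since Friday.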